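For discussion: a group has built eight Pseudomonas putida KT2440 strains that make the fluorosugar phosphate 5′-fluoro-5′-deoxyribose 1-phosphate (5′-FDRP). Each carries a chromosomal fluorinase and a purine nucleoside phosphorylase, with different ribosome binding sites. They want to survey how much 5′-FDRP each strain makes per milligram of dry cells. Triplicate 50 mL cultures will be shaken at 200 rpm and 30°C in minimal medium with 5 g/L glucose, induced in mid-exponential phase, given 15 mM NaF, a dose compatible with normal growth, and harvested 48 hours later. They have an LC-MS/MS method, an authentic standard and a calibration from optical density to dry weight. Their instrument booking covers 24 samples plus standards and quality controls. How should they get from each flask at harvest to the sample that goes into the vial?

My first instinct is to pellet or filter the cells and extract them, since a charged sugar phosphate should not cross membranes readily. But the group wants the amount made, so I need to know how much could be discarded with the medium.

Assuming a typical yield of 0.4 g per gram of glucose, each flask holds about 100 mg of dry cells. At roughly 2 µL of cell water per milligram, that is 0.2 mL inside cells against 50 mL outside. The medium would hold half the product at only 0.4% of the internal concentration. Can I exclude that? The glucose will probably run out well before harvest, leaving many hours for leakage, export or lysis. Normal growth in fluoride argues against wholesale damage, but says nothing about slow release. I don't know that the product escapes, but a pellet assay risks ranking strains by retention.

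I could measure both fractions, except that eight strains in triplicate already fill the 24 slots. Extracting whole broth captures both in one sample and avoids washing losses.

What does that cost in signal? An illustrative 1 mM internal pool, with nothing outside, becomes 4 µM in broth and 0.8 µM after fivefold dilution, normally within reach of LC-MS/MS. A pool a hundred times smaller could be difficult. That estimate also ignores suppression by medium salts, including the remaining 3 mM fluoride, so I would not trust standards in clean solvent. Turnover during handling worries me less, because direct quenching is faster than any separation.

I am confident that whole broth is the right sample, wherever the product turns out to be. At harvest, I would mix each flask, read its optical density, and pipette 1 mL of culture straight into 4 mL of 1:1 methanol and acetonitrile at −20°C. I would vortex, extract cold for about 20 minutes, and only then centrifuge and transfer the supernatant to the vial. The standards should be spiked into parental strain broth and extracted identically, accounting for both recovery and suppression. The concentration in the original broth, divided by dry cell mass per millilitre, then gives total accumulated 5′-FDRP per milligram.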